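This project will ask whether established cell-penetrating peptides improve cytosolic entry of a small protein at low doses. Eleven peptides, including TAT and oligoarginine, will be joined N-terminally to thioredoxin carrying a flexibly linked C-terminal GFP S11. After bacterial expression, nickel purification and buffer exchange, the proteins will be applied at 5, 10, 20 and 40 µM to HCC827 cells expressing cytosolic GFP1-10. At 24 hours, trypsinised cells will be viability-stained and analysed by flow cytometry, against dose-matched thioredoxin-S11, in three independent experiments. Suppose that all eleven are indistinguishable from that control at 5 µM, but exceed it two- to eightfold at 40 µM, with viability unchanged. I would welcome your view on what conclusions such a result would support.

Split GFP was developed as a protein tagging and solubility reporter, and it relies on an accessible S11 strand meeting GFP1-10 in the same compartment. Your soluble thioredoxin cargo with a flexible C-terminal tag suits that requirement. Protein stuck to the surface or trapped in endosomes stays dark, so the usual overestimation of delivery with dye-labelled peptides largely disappears.

The assay also assumes intact membranes, and cationic peptides at 40 µM could release GFP1-10 or admit cargo into dying cells. Explaining all eleven results that way would require appreciable damage that escaped your viability stain. With viability unchanged and live cells gated, this is unlikely, although transient permeabilisation remains a possible route of real entry.

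Sensitivity matters more. Complementation is normally used with tags expressed inside the cell, whereas delivered protein may be scarce, and each molecule yields at most one fluorophore. If both fusion and control sit at autofluorescence at 5 µM, even a severalfold difference could be hidden. Comparing them with untreated reporter cells will show whether you have similar measurable entry or simply too little to detect.

Your result would support the conclusion that these peptides enhance cytosolic delivery at 40 µM but provide no detectable benefit at 5 µM, for this cargo in HCC827 cells at 24 hours. The dose-matched control justifies crediting the peptides, and the 10 and 20 µM results will locate where the benefit becomes measurable. The two- to eightfold figures describe relative accumulated signal, and do not establish absolute delivery efficiency or a true threshold for entry.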